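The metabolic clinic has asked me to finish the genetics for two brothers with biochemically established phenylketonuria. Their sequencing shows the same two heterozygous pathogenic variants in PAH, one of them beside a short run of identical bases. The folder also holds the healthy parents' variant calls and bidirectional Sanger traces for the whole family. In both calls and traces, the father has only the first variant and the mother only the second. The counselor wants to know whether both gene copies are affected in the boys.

Can I take the inheritance at face value? The time to hesitate is when affected children share a variant that turns up in neither parent's calls. Software can label a real carrier as reference, particularly around repeated bases, and a rule requiring one variant from each parent then removes the right gene without warning. In that position I would hold on to the children's pair and go through the parental reads.

The run of identical bases caught my eye, but the variant next to it was called in a parent, and the Sanger traces agree. The other variant is equally well accounted for in the other parent. No parental allele has gone missing, so I have nothing to rescue and no reason to build a wider candidate list.

I'll read the segregation in the ordinary way. Each boy received one pathogenic variant from his father and the other from his mother, which places them in trans. I'll report both brothers as compound heterozygotes and both parents as carriers, with a one in four recurrence risk for each pregnancy.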